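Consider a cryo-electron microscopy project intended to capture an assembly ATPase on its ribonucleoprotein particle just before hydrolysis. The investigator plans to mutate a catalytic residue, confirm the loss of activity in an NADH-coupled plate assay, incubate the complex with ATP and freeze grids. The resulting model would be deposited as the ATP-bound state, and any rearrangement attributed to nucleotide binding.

The nucleotide added to a sample does not establish which nucleotide ends up in the map. A coupled assay detects released ADP, so it is poorly suited to one cleavage with retained products. Kinase-dead human RIOK1 D324A probably performs such a cleavage. On matured 40S subunits, its active-site density fits ADP and a phospho-aspartate.

The appropriate preliminary is a single-turnover time course. Mix alpha-labelled ATP with an excess of wild type, mutant or binding-deficient protein, both alone and with particles. Sample across the whole interval planned before freezing. Denature each aliquot, resolve the nucleotides and calculate ADP/(ADP + ATP), measuring free phosphate in parallel. More ADP from the mutant than from the binding-deficient control shows that cleavage survives the mutation.

For such a mutant, first try comparing stalled wild-type and mutant complexes in buffer, ATP and non-hydrolysable AMP-PNP. A rearrangement stimulated by the analogue argues against a need for hydrolysis. Deposit the mutant structure as ATP-bound only when both the nucleotide analysis and the density support that assignment.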